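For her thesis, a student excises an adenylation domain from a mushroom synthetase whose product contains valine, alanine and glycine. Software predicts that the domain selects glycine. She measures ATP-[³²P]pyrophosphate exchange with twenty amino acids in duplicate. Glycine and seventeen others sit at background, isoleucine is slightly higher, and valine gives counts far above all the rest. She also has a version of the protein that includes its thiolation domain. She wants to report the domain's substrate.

Question 1. Most people would begin by ranking the exchange counts and taking the highest. How is that done here?

Answer. She checks that all tubes had the same conditions, for example 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris at pH 8, held at 25 °C for two hours. She subtracts background from the charcoal-bound counts and calculates 100 × net signal / highest net signal. Valine leads and clearly exceeds the background seen without amino acid, so it is her provisional assignment. The percentages give an order of preference only. A close rival would call for initial rates, but isoleucine is far behind.

Question 2. Does the missing glycine signal call for a different assay?

Answer. It does not. Exchange depends on the reverse reaction, so it can overlook a functional domain whose adenylation is effectively irreversible. That concern arises when a domain is silent across the panel. Such a domain should be rescreened by hydroxylamine trapping, which needs only forward activation, before anyone faults the protein or the substrate set. Her domain exchanges strongly with valine, showing that its reaction runs both ways and giving a clear profile. Sequence predictions for fungal domains are unreliable, so she proceeds with valine and omits trapping.

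Question 3. How should she confirm the result?

Answer. She incubates the longer protein, in its phosphopantetheinylated form, with valine, ATP and magnesium, then measures its intact mass. The predicted gain is n × (117.15 − 18.01) Da, or 99.14 Da for the usual single residue. Should multiples appear instead, she cuts valine and ATP to about two equivalents per protein, because repeated attachment can hide single loading. Finally, she compares the assignment with the product. It contains valine, and this domain could account for more than one such residue.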